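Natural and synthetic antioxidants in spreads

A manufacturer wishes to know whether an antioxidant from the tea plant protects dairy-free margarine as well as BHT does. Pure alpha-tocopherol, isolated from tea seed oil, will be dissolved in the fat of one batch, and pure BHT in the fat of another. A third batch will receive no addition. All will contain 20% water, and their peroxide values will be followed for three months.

Antioxidant comparisons need pH matching when an additive also changes the acidity of the water. A commercial green tea extract does this in milk-free margarine, lowering the water phase from nearly pH 8 to about 4, far more than its catechins can explain. Here, however, each additive is a single pure compound that stays in the fat and releases no appreciable acid. Neither brings the other constituents of an extract with it. The ordinary design is sound, so prepare the three batches as described and compare their peroxide curves directly.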